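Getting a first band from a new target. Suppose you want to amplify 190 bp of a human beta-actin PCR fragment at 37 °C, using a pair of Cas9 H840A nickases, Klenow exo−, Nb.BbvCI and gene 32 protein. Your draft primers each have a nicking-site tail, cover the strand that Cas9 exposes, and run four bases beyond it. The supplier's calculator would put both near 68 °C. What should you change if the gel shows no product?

Extend the 3′ end of each primer until the bases beyond the exposed flap have a predicted melting temperature above 50 °C by themselves. This overhang reaches into the duplex between the two Cas9 sites, and exponential amplification depends on it. Four bases will not support the reaction, so make the change before ordering.

The supplier's figure is misleading because it counts the tail and the flap-binding segment too. Delete both from the calculator window, leaving only the overhang. Add target-matching bases until the value clears 50 °C, which usually takes around 15–25 in total, with AT-rich stretches needing the most. Restore the other two segments and repeat for the second primer.

Give the fragment 15 minutes with guide-loaded Cas9, followed by 90 minutes of amplification with each primer at 50 nM and gene 32 protein at 2 µM. Short non-specific products become more common at low input even with sound primers, so judge success by the band of the expected size. Order the extended pair and run it beside no-Cas9 and no-template tubes.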